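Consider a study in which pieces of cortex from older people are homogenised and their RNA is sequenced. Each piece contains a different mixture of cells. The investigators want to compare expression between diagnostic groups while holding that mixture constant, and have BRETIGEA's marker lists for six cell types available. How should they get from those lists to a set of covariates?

Bulk expression sums contributions from all cells. For a gene specific to one type, a simple model is x = a × p + e, where p is that type's proportion, a is the gene's expression in that type, and e covers noise and unrelated regulation.

Two markers share p. If their errors are independent and their signal and noise are of similar size, their correlation across samples is r = S / (S + N), where S = a² × Var(p) and N = Var(e). When S is substantial, markers move together and different subsets give similar scores. When S is small, the score depends more on which genes were picked. An estimator returns numbers in both cases, so using every available score can give only the appearance of adjustment.

In prefrontal and temporal cortex from older people of European ancestry, median r is about 0.4–0.8 for five types and about 0.1 for oligodendrocyte progenitors (OPCs). The formula allows two untested explanations: the markers may respond weakly to OPC abundance, or Var(p) may be tiny. Correlation alone cannot distinguish them.

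The procedure follows from the model:

1. Measure shared signal as the median pairwise Pearson correlation of each type's top 100 markers.
2. Because real errors are partly shared, calculate the same statistic for expression-matched random genes.
3. Measure dependence on gene choice by estimating composition 100 times from 25 markers drawn randomly from each type's top 250, then correlating estimates between draws.
4. Count OPCs as consistent, which does not guarantee accuracy, if their median reaches approximately 0.4, stands well above random, and comes with stability matching the other types.

Exclusion leaves true OPC shifts outside the model, and its advantage for differential expression has yet to be demonstrated. Since an incoherent score cannot be trusted to capture those shifts, adjust for neurons, astrocytes, oligodendrocytes, microglia and endothelial cells, adding OPCs only when they satisfy step 4.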